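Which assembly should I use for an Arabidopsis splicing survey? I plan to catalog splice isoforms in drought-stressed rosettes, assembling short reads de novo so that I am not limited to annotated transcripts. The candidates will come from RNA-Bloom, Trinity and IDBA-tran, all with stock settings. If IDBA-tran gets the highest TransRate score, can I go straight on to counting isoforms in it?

People usually keep the top scorer, but then the score largely chooses their catalog. In model plants and animals, TransRate prefers lean assemblies, fragmented or not, while RSEM-EVAL prefers complete ones, even with heavy duplication. On average, their assembler rankings nearly flip. TransRate may also penalize real isoforms that share reads.

Experience differs between labs, and sometimes the two concur, so run both on your three candidates with matching reads and length cutoffs. Where they clash, count genes recovered full length in one contig, compare redundancy separately, and base your survey's assembly on that evidence.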